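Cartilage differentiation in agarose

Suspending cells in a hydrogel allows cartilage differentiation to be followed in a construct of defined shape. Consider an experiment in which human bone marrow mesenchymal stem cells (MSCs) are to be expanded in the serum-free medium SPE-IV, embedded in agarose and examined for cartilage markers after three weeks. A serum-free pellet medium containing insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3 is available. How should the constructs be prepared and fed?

The usual approach is to reuse the pellet medium unchanged, but although it differentiates these MSCs in aggregates, it fails to keep them alive in agarose. Chondrocytes appear to survive the same conditions, so a chondrocyte control may conceal the problem.

Add 5% SPE-IV from embedding onward. This maintains good viability at day 10 and still permits differentiation.

Prepare high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Embed first-passage cells at 9 million/mL in 2% low-melting agarose, and cast 100 µL disks. Replace the medium daily for three days, then every two to four days until day 21.

At that point, expect cartilage-specific procollagen IIB in most live recovered cells, but no extracellular type II collagen in the gel. Digestion may itself kill cells, so assess survival in intact disks. Reserve the unsupplemented medium for pellets, and give agarose cultures 5% SPE-IV throughout induction.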